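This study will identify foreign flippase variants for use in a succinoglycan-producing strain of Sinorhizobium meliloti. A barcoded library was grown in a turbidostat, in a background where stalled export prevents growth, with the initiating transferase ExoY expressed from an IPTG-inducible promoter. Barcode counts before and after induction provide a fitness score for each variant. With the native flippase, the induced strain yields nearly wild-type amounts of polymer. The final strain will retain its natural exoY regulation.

Fitness scores obtained with inducible pathway entry establish rescue only under that condition. The small yield gap was measured with an efficient flippase and does not estimate the extra burden on weak variants. We will therefore retest every candidate at the native flippase locus, with exoY under native control and an inducible native flippase kept on during construction. We will compare growth with and without that backup induced, then delete it from passing strains and confirm polymer production. Each background will be reported separately. Transfer rates are poorly known, so we will allow for most candidates failing.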